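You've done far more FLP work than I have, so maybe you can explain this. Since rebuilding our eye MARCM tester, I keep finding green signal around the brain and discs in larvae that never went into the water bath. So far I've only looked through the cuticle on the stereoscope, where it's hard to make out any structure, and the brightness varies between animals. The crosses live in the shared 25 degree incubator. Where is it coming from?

My best bet is autofluorescence, since gut contents and fat body glow variably through the cuticle. Dissect a few unshocked larvae alongside larvae without GFP and compare the brains and discs at identical confocal settings.

- Diffuse glow in both, often also visible in red, is autofluorescence. Score dissected tissue instead.
- Sharp patches suggest FLP activity. hsFLP can leak at 25 degrees, so log the incubator temperature and try 18 to 22. Check whether the rebuild introduced eyFLP, which needs no heat shock.
- GFP throughout the driver's pattern suggests missing GAL80. If only some larvae show it, tub-GAL80 is probably segregating, so rederive the tester from single males.
- One bundle through the optic stalk, with no labelled cell bodies in the disc, is probably Bolwig's nerve, the larval optic nerve. With GMR-GAL4 it can be green despite working tub-GAL80, so keep the stock and exclude the nerve when scoring.

Also check for a GFP-marked balancer, which would light up just the larvae that inherit it.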